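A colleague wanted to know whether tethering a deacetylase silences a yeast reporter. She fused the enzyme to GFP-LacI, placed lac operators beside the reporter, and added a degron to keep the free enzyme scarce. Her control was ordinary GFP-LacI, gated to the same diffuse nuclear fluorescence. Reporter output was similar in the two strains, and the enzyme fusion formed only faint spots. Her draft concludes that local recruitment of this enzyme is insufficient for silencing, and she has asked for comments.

Rebuild the enzyme fusion without the degron, express it from a weak promoter, and confirm that it fills the operators before drawing any conclusion about silencing.

The draft assumes that matched free protein means matched recruitment. But destroying a bound molecule vacates its operator just as dissociation does. With association, dissociation and degradation rate constants kon, koff and kdeg, the apparent dissociation constant becomes (koff + kdeg)/kon. LacI lets go slowly, so a degron can cost roughly an order of magnitude in occupancy below saturation. Her faint spots suggest that little enzyme was at the reporter.

She should image the stable fusion across a range of expression levels with identical settings, and plot background-subtracted spot intensity against surrounding nuclear fluorescence. She should then repeat the reporter assay at the lowest expression near the plateau, with a control that also approaches its own plateau.

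The size of the penalty is known only for one degron in yeast, and the tag might also hinder binding directly. Plotting her original fusion alongside will show how much recruitment she lost.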